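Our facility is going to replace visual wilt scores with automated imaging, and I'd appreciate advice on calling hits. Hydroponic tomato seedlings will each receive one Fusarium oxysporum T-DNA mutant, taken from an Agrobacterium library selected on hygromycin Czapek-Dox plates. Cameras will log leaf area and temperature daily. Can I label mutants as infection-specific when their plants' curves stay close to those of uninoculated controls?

Use the curves to nominate hits, then add a plate test before labelling them. The cameras see a healthy plant whether the fungus lacks an infection function or simply grows badly. Your selection doesn't settle this, as some mutants obtained that way can hardly grow on Czapek-Dox once they are alone.

Purify each nominee and the parent to bacteria-free, single-spore cultures on rich medium. Wash their conidia and dilute to 10^7/ml. Dispense 2 μl spots, with generous spacing, onto potato dextrose agar and Czapek-Dox containing neither antibiotic nor supplements. Photograph them after 7 days at 25°C, and store diameter and appearance beside each plant curve.

For strains that lag only on Czapek-Dox, try nutrient rescue first, using amino acids, vitamins and nucleobases together and then separately, and ammonium as the nitrogen source. Check whether disease recovers as well as growth. For strains that lag on both media, take fungal biomass into account. Advance those that keep pace with the parent on both to complementation or independent deletion.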